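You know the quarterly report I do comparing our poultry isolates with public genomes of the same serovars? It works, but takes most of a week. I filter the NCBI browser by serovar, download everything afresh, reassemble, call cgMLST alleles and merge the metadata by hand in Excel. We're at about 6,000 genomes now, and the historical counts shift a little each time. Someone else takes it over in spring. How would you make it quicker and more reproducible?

I would keep a permanent store of assemblies and allele calls, and have a Snakemake workflow process only new genomes each quarter.

- Script the NCBI query and save a dated, versioned accession list. Comparing lists reveals the additions, withdrawals and relabellings that probably shift your counts.
- Pin the assembler, allele caller and cgMLST scheme, recalling everything only at planned upgrades.
- Serotype both sets with one pinned SeqSero2 version, since NCBI's stored calls may not reproduce locally. Keep both calls, and settle recurring conflicts with antigen gene trees and allele clustering.
- Replace Excel with a scripted join on BioSample, keeping manual corrections in a separate file.
- Generate the report and a change log automatically.

Seed the store with your latest run and check that the workflow reproduces that report. Updates should then take about a day, mostly unattended. Put it in Git with a short README, and have your successor do a run before spring while you can still help.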